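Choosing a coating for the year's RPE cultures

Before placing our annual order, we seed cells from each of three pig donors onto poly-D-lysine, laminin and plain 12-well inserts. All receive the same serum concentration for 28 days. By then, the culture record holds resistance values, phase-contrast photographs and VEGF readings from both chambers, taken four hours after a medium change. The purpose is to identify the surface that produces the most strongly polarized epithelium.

1. Treat the VEGF readings as supporting information only. Short collections can hide or reverse basal bias on coatings, making plain inserts look best.
2. Stain fixed 10 µm frozen cross-sections for BEST1 and nuclei, because BEST1 location reports polarity in the cells themselves.
3. Divide summed BEST1 fluorescence by signal area on each side, so that unequal areas do not distort the comparison.
4. Divide the basolateral result by the apical result. Correctly polarized cells exceed one.
5. Order the surface with the highest mean across donors. Gaps within donor variation are unreliable, so settle those by resistance, morphology and culture success.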